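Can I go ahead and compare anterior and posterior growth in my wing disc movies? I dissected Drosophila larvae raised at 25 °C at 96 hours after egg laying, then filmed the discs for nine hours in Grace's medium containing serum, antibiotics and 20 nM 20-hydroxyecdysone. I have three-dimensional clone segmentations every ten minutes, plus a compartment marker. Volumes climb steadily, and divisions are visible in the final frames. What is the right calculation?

Yes, you can analyse these movies as they are. The medium becomes a concern when young discs, around 72 hours after egg laying, are cultured for many hours. Those can slow down while appearing intact, and adenosine deaminase is then worth adding to clear extracellular adenosine. Your discs were 96 hours old, a stage that standard low-ecdysone medium suits, and their continuing divisions agree with that. You have no reason to repeat the work with a supplement.

Average three consecutive frames to obtain each clone's hourly volume, and calculate ln(V₂/V₁)/(t₂ − t₁) for successive hours. Plot those rates so that you can see any time trend before summarising them. Assign clones to compartments with your marker, and drop any that merge or leave the stack.

Next, calculate an anterior mean and a posterior mean within each disc, using the same time window. Report the paired difference with a confidence interval. Treat the disc as the replicate, because its clones share one animal and one mount.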